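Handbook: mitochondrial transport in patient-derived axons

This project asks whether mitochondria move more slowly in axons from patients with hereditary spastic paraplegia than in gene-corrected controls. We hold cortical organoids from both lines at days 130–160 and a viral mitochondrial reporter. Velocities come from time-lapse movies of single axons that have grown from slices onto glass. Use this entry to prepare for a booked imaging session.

Every movie depends on a slice having attached. Above all, cut and plate in one sitting, because slices left floating for even a few days may never stick.

1. Set plating for about five days before imaging, and leave both lines uncut until then. Slicing ahead would reduce necrosis but put the whole session at risk. Pick smaller organoids to limit dead tissue.
2. Add the reporter to whole organoids 48 hours before cutting. This labels the outer cells without making slices wait.
3. Incubate the glass overnight in 0.1 mg/mL poly-D-lysine, then rinse and dry. On the day, coat for one hour at 37°C with a 1:1 mix of 50 µg/mL laminin and 100 µg/mL collagen IV, and wash with saline. Starting early means the dishes are ready when the tissue is.
4. Support the organoids in 3% low-melt agarose and cut 200–250 µm slices in ice-cold buffered saline. Note the time so that failures can be traced.
5. Allow 1–3 hours of incubator recovery, and no more. Match this between lines so that handling does not confound genotype.
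6. Select for healthy rims and keep the rings. Necrotic centres tend to fall out, and the living border supplies the axons.
7. Place slices with a wide-bore tip and add medium slowly to avoid dislodging them.
8. Feed after two days and confirm that nothing moves. If slices lift, look at the time since cutting before blaming the coating. Expect processes by about day four.
9. After filming, stain for axonal and astrocytic markers. Glial processes also contain mitochondria and would contaminate the velocities.

These timings rest on limited, qualitative evidence. If a delay is unavoidable, first try it alongside same-day slices from the same batch. Recutting stored slices to expose a new surface is untested, so always reserve some whole organoids.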